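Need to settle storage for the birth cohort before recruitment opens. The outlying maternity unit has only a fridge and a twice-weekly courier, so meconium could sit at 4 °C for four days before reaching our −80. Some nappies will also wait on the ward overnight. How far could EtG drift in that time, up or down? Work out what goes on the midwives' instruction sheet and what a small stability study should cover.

I'd expect modest drift over four days at 4 °C, probably within 20%, but that needs confirming. Warm nights are the bigger risk, since bacteria can degrade EtG, or form it if ethanol is present. Measure the more stable EtS alongside.

Tell midwives to collect the first meconium into a tube and refrigerate within two hours, bagging and refrigerating the whole nappy if busy. They should avoid alcohol wipes, let hand gel dry, and record birth, passage and refrigeration times. Ship on cold packs.

Split six fresh positives (spiked if necessary) and three negatives. Compare immediate freezing with two, four and seven days refrigerated, and 24 hours warm plus four days refrigerated. Include ethanol-spiked negatives to test formation. If refrigerated drift exceeds 15%, buy the unit a small freezer.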